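Wastewater analysis aims to tell which viral lineages are circulating, and in what proportions. Software often allows each lineage just one reference pattern of mutations. Real genomes are more varied, so the fit makes up the difference by shifting abundance between relatives and inventing minor lineages.

Chemists smoothing simulated energy curves meet similar trouble. When they declare that sampling error is the only noise, their statistical model must treat every other discrepancy as real, and the curve grows wiggles. Either way, an overly strict assumption comes back looking like a finding.

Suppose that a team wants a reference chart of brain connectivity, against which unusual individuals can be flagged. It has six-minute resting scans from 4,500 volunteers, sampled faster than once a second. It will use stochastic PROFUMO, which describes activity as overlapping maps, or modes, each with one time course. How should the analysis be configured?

The assumption to watch is the number of modes. One time course per broad network resembles one pattern per lineage, and false connections would be the counterpart of the wiggles. Such merging is probably why about 25 modes make people look so dissimilar. The chart could flag perfectly ordinary brains.

The useful range comes from experience with this method. At 100–150 modes, it keeps the broad networks, adds their subcomponents, and yields sparser, much more uniform connectivity. The team should fit both sizes beside a 25-mode reference and count the modes that are neither empty nor artefacts. Classic PROFUMO can discard all but about 40, and upgrading may not be enough. It should then choose the size that best predicts a separate trait in held-out volunteers.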